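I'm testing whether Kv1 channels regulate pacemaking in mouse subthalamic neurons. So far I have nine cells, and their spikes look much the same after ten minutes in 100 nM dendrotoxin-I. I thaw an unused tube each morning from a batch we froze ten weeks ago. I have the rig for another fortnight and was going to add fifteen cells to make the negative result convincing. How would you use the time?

Adding cells normally strengthens a negative result, but with weakened toxin it only makes a biased estimate more precise. Dendrotoxin may deteriorate even in unopened frozen aliquots. Four weeks is a rough, lightly evidenced limit, so check directly.

First, perfuse your batch onto Purkinje cells on your rig and look for increased spontaneous inhibitory currents. Success supports your existing recordings, while failure means repeating them with fresh, verified toxin. Then compare subthalamic spikes with interspike voltage returned to baseline by current injection, since depolarization could conceal a threshold reduction of only 1.5 to 4 mV.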